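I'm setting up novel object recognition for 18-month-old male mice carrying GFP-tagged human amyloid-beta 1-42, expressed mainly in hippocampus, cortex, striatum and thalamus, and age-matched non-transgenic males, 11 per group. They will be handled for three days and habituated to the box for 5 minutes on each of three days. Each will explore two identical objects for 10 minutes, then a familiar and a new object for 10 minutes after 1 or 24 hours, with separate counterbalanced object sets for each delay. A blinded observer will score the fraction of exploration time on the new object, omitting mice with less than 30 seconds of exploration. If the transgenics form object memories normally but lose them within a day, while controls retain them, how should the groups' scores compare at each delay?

Mice that remember the familiar object spend more time on the new one, whereas mice that have forgotten divide their time about equally. With aged animals and striatal expression, it is reasonable to ask whether altered movement or curiosity could imitate forgetting. However, your score is a fraction of each mouse's own exploration, so a general slowing largely cancels, and the 30-second minimum removes the least reliable scores. The 1-hour test also provides an internal control. A mouse too inactive to learn the objects, or indifferent to novelty, should score poorly at both delays, so normal preference at 1 hour makes either a poor explanation for failure at 24 hours.

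At 1 hour, both groups should therefore score similarly and above chance, perhaps roughly 0.6 to 0.7. At 24 hours, controls should remain above 0.5, though possibly a little below their earlier score, while the transgenics fall to about 0.5. You should see a genotype-by-delay interaction, with the transgenics scoring below controls only at 24 hours.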